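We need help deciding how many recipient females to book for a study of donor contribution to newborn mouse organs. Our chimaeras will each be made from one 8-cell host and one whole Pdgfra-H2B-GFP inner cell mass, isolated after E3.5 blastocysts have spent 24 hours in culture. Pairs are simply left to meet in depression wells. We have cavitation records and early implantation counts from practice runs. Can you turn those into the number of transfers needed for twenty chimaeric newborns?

Those records cannot predict births. Your wells let either donor face meet the host. When the epiblast makes contact, primitive endoderm stays outside in place of trophectoderm, producing embryos that enter both your counts but are lost before term.

Correct the assembly first. Use fluorescence to find the GFP-positive endoderm, and attach that face to the blastomeres in M2 with 300 µg/ml phytohaemagglutinin, leaving the epiblast free. Rinse and confirm the orientation in KSOM. Stain some pairs for CDX2 at 48 hours to establish that trophectoderm fully encloses the donor. Transfer others at about 24 hours to the oviducts of day-one pseudopregnant recipients, excluding any with superficial GFP.

Then calculate embryos needed as 20 divided by the product of the birth fraction and the fraction of newborns that are chimaeric. Even with correct assembly, provisionally allow three to four transferred embryos per birth. That means at least 60 to 80 embryos, and more if some pups lack donor cells. Divide by your usual number per recipient. This allowance rests on limited evidence, so revise it after your first litters.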